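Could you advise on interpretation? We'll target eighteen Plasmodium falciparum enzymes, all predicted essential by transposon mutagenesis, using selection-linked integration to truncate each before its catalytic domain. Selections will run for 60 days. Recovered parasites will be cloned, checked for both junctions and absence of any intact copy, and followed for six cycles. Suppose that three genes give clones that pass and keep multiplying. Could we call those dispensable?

Most people would worry that surviving wild-type parasites explain the growth, but your clones will have no intact copy.

The other thing I notice is that you'd be picking three surprises from a larger screen, where a modest error rate can manufacture a handful. With this method, that happens when constructs fail to integrate: perhaps one dispensable gene in six yields nothing and looks essential. It requires a conclusion drawn from an empty dish.

Your three conclusions would rest on living parasites with verified disruptions, which failed integration cannot produce. That is exactly where the method is informative, and such evidence outweighs a genome-wide prediction.

So yes, write "dispensable in vitro", cite the disruption as your evidence, and report the measured growth separately. Any genes without integrants simply remain undetermined.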